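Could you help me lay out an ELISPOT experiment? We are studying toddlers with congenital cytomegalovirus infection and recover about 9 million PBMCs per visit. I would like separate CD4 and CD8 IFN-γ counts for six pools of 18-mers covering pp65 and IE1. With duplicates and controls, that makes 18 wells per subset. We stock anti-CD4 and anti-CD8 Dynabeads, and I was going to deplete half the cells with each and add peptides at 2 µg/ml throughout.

Use only the anti-CD8 beads, on the whole sample, and keep what sticks. Your layout would give nine wells per subset at 500,000 starting cells each. You can have all 18, because CD8 cells still on beads respond about as well as CD4-depleted PBMCs, without extra presenting cells.

Suspend the cells in 1.5 ml of PBS with 2% serum, add five to ten washed beads per expected CD8 cell, and rock for 20 minutes at 4°C. Collect the free cells on the magnet, clear them again, and pellet them for CD4 wells. Wash the bound cells twice. Bring each fraction to 1.8 ml in medium and plate 100 µl per well for 24 hours.

Change your dosing too. CD8 wells need 3.3 µg/ml per peptide, as responses to 18-mers fade below about 3. Give CD4 wells 0.33 µg/ml. Either the high dose or capture on beads may leave only a third of their spots.

Those losses are thinly documented, so first titrate both fractions in adult responders with matched DMSO, and run your original depletions alongside.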